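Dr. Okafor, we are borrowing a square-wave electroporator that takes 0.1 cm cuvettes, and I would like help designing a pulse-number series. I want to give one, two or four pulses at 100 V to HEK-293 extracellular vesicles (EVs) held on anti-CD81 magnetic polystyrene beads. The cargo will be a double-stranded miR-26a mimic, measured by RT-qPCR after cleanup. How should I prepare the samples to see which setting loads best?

Add a zero-pulse arm, and block all four arms before adding mimic. Your coated beads adsorb mimic without any pulse, so changing the instrument leaves that problem in place. Some adsorbed RNA survives washing and RNase, even when you intensify them. It then adds to every reading, compressing the fold differences and making all your settings look mediocre.

1. Incubate the pooled EV-beads in electroporation buffer with poly(A) carrier RNA. Use 25 µg/mL and 5 minutes at room temperature as starting values.
2. Add mimic to 10 ng/µL, divide the pool, and deliver the pulses.
3. Ice every arm for 45 minutes in 5 mM EDTA.
4. Collect magnetically, wash once with 200 µg/mL RNase A in TE, and rotate for 20 minutes at room temperature in fresh RNase solution.
5. Freeze in that solution at −20 °C for three days. You will lose about half the U6, but unpulsed signal falls more than pulsed signal.

Normalize miR-26a to U6, divide by the zero-pulse value, and rank your three settings on those ratios.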